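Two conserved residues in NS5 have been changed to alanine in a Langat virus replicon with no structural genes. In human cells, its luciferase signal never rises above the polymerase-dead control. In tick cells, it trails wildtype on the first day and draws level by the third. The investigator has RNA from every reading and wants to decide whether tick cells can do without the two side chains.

The telling detail is the late catch-up, which is what a rare, fitter genome would produce as it took over.

Let M and W be the amounts of mutant and wildtype RNA, growing at rates m and w. Once copying errors supply a little W, the ratio W/M increases by exp[(w − m)t] over a time t of exponential growth. This competition needs no spread between cells. Luciferase follows M + W, so a slow mutant and a replaced mutant can give similar curves.

The quantity that distinguishes them is f = W/(M + W). To obtain it, remove DNA from the input and tick cell RNA, amplify the site by RT-PCR beside a control without reverse transcriptase, and sequence. Use cell samples whose replicon RNA clearly exceeds the dead control. At each substituted base, f is roughly the wildtype peak's share of the summed heights.

An increasing f implies w > m, so tick cells also penalize the substitutions. Retest a fresh, verified clone, since contamination can also supply W. If f stays undetectable, look for compensatory changes elsewhere. The early lag still argues against full tolerance.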